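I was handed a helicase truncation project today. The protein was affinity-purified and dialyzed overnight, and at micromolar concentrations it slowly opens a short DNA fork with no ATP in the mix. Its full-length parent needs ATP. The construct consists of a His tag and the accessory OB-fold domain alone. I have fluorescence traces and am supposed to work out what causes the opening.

Could it have carried ATP through the prep? That would matter for a RecA-like motor core, which may keep nucleotide despite dialysis. But this is just the OB fold, with no ATPase site to hold or use it, so I can skip depletion.

Passive melting is my leading explanation. Fluorescence alone cannot distinguish that from cutting, so I'll run deproteinized products on native and denaturing gels, then titrate single-strand binding. Intact separated strands that track binding would support melting, while shortened strands would send me looking for a nuclease.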